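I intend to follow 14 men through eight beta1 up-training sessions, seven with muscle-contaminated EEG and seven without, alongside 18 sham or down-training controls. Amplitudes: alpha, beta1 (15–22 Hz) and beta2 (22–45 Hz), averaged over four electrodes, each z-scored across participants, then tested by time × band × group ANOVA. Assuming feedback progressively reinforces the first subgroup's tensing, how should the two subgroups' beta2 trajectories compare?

Beta2 should climb across sessions in the muscle-contaminated subgroup and stay roughly flat in the clean subgroup, so the gap should widen.

Scalp muscle activity is broadband and becomes especially prominent above about 20 Hz. Tensing adds amplitude in the rewarded beta1 band, and as that habit strengthens it also raises beta2, where the brain's own signal is small. Alpha should change much less. The clean subgroup has no comparable source of broadband growth, and any real beta1 learning should be fairly specific to that band, leaving its beta2 near that of the controls. This predicts a time × band × group interaction, although seven men per subgroup may not guarantee significance.

Could one or two men with large amplitudes create the trend, given that z-scoring across participants preserves individual differences? Being consistently large only shifts a man's level, which the repeated-measures analysis separates from change. Erratic values add noise, but have no reason to rise steadily over eight sessions. Here reinforcement is assumed to act across the subgroup, so the strongest tensers may steepen the mean rise without being its sole source. The expected direction stands.

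With one mean and standard deviation per band across all sessions, the plot should show a rising line pulling away from a level one, and that rise would reflect learned muscle tension.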